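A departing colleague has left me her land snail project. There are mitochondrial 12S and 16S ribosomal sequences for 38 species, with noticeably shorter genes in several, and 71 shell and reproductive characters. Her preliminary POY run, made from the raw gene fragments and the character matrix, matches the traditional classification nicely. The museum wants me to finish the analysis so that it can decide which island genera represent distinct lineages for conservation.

I cannot count that match as confirmation yet. Her alignment was chosen with the shell characters in play, so bases may have moved to fit them. Species with short genes might also cluster merely by length.

What I need most is homology established without reference to shells. I will fit both genes to secondary-structure templates, use Mfold on unclear parts, and check stems for compensatory changes. Positions that correspond across all 38 species will go in as prealigned, with gaps as a fifth state. Only uncertain regions will remain free, each separately.

The short genes may lack entire helices. I will code each such absence as one character and keep different helices in different fragments, so unrelated bases never get matched. Then I will rerun with equal costs and morphology at weight one, and calculate Bremer values.

For comparison, I want trees from the fixed columns, all the sequences, and morphology separately. If her run loses a strong molecular clade, I will inspect its implied alignment. A lower score will not vindicate it, since freer alignments are cheaper. My own free regions remain open to morphological influence, which I should tell the museum.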